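In rabbits immunized with the HIV-1 envelope trimer AMC011, mapping antibodies on that trimer alone misses responses that the related AMC009 trimer reveals on the relatively conserved gp41 subunit. The method, negative-stain electron microscopy polyclonal epitope mapping (EMPEM), images serum antibody fragments (Fabs) bound to a probe protein. Using only the vaccine-matched probe can wrongly suggest that an entire vaccine group never targeted a site.

One possible explanation is that these antibodies are too scarce to resolve beside the dominant ones on the matched trimer. Alternatively, faint responses may come and go between preparations, so a second matched run might add as much.

For AMC011-immunized rabbits, map every animal separately on both trimers. A workable recipe is 15 µg trimer with 1 mg Fab overnight, followed by size-exclusion chromatography. The second probe adds responses in a sizable minority of animals, but doubles Fab use and imaging. Keep the matched probe, because AMC009 misses responses on the gp120 subunit and some on gp41. Whether the pair catches everything is unknown, so treat the combined maps as each animal's minimum repertoire. Compare groups on each probe and on the combined result.

Not every second probe helps, even within the same clade (genetic subtype). The REJO trimer adds no sites for selected rabbit sera that neutralize that strain. Neither does SF162P3 for a neutralizing serum raised with a five-strain vaccine. The benefit isn't established for other vaccine strains, primate or human sera, or other variable glycoproteins. In those settings, run this check whenever a conclusion rests on a response being absent.

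1. Choose a stable, related trimer that conserves your site of interest. A reasonable first try is one from the same clade with about 85% amino acid similarity. Weak serum binding in ELISA should not exclude it.
2. Take every serum whose negative matched map supports your conclusion, since testing only a few could miss the affected animals. Prepare both a repeat matched complex and a complex with the related trimer, using equal Fab input and particle counts.
3. If only the related trimer adds sites, use both probes for all animals. If the matched repeat adds sites, try replicates or more particles first. If neither does, keep the matched probe.

The matched trimer alone is right when you only need to show a response that is already visible, when you are mapping a strain-specific site that the other trimer lacks, or when you want only the dominant responses to the vaccine. Otherwise, try a second probe before drawing conclusions, and report remaining negatives as "not detected with these probes."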